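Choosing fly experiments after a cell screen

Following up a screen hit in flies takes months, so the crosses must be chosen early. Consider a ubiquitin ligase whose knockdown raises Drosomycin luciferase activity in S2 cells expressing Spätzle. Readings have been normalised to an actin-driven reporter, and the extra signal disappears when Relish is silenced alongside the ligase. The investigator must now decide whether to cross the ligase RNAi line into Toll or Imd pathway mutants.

A quick reading would label the ligase an Imd inhibitor and could commit months to the wrong crosses. Spätzle drives this reporter in S2 cells through a response that needs both Dorsal and Relish, although PGRP-LC, Imd, Tab2 and Kenny are dispensable. Removing Relish can therefore erase excess signal from either pathway, and it cannot serve as a negative control for Toll.

Let the adaptors decide. Silence the ligase together with GFP, MyD88 or Imd dsRNA, keeping total dsRNA constant, and include the single knockdowns and uninduced GFP wells. At about 48 hours, express each normalised reading as a percentage of induced GFP. Because laboratories disagree about the Relish requirement, also test Relish alone in the local stock. Confirm that the Imd dsRNA blocks Attacin A induction by heat-killed E. coli.

Suppression by MyD88 knockdown but not Imd knockdown favours the Toll crosses. It does not place the ligase upstream of MyD88, since a downstream inhibitor may restrain signalling from that adaptor. In the flies, measure several target genes with and without infection.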